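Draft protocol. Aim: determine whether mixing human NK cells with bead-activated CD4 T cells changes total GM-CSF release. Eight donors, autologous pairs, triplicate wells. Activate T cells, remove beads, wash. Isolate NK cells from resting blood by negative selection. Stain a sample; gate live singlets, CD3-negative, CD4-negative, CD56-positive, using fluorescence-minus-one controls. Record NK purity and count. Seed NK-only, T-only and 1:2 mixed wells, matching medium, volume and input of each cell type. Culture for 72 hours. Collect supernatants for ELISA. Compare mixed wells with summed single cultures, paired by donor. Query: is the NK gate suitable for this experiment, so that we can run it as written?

The part of the gate that deserves thought is the exclusion of CD4-positive events. Human NK cells can express CD4 after activation, and close contact with T cells can produce conjugates or transfer membrane proteins. A CD4-negative gate applied after 72 hours of mixed culture could therefore discard real NK cells.

Here, however, staining is performed on freshly isolated cells from resting blood, before they meet any activated T cells. Very few NK cells should carry CD4 at that stage. The gate is also applied only to a sample for purity and counting, so it removes nothing from the cells being seeded. Any slight undercount would affect the NK-only and mixed wells equally. CD3 exclusion removes CD56-positive T cells from the count, CD4 exclusion helps with residual monocytes, and fluorescence-minus-one controls support the boundaries. CD56-negative NK cells would be missed, but these are normally a small minority in healthy donors.

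Later changes in surface phenotype cannot distort the endpoint through gating, because GM-CSF is measured in the supernatant. Both cell types can make it, which would complicate assigning its source, but the aim concerns only the total. Bead removal and washing limit carryover, and any continuing T cell secretion is represented in the T-only wells. Mixed wells contain more cells overall, yet matching the input of each type and the volume makes the summed single cultures the appropriate additive expectation for net accumulation. Pairing by donor handles differences in baseline output, with the triplicates serving as technical replicates for eight biological comparisons.

With good confidence, the NK gate is suitable for its stated purpose, and the protocol can be run as written.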